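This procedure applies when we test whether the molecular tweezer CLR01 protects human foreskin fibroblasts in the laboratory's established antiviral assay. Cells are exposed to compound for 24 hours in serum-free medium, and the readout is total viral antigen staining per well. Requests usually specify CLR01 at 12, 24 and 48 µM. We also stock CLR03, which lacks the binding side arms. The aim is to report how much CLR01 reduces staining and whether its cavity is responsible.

1. Find out how much CLR03 the cells tolerate before assigning its doses. It can be more toxic than CLR01. Under these conditions, expect CLR01 to be tolerated through 50 µM, while CLR03 may reduce viability beyond about 17 µM. Copying the CLR01 series can therefore lower control staining through cell damage and hide a specific effect.

2. Run that pilot on uninfected cells with both compounds at 6, 12, 16, 24, 32 and 48 µM. Keep the assay's density, medium and duration, since tolerance can depend on them. Record nuclear counts alongside MTT, because metabolism can change without cell loss.

3. Give each compound its own upper limit, using a rule fixed beforehand, such as retaining 90% of vehicle viability. Until the pilot is done, use no more than 16.7 µM CLR03. This default rests on sparse evidence, so 24 µM is questionable rather than known to be harmful.

4. Pair the compounds only at concentrations within both limits, such as 6 and 12 µM, adding CLR01 wells where necessary. These pairs test the cavity's role in healthy cells. If both compounds pass throughout, pair every dose.

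5. Assess CLR01 doses above the CLR03 limit against vehicle, with a parallel viability plate. A lower CLR03 dose is not their matched control. If protection appears only there, state that the cavity's role has not been tested.

6. Confirm that CLR03 wells resemble vehicle in staining and cell number. If both drop, reduce the dose. Dividing by cell count is insufficient because stressed survivors may behave differently.

7. Do not add serum simply to rescue the control, because 20% fetal calf serum abolishes CLR01's antiviral activity.

8. Repeat the pilot whenever the cells, medium, exposure time or compound batch changes, as the limits may shift.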